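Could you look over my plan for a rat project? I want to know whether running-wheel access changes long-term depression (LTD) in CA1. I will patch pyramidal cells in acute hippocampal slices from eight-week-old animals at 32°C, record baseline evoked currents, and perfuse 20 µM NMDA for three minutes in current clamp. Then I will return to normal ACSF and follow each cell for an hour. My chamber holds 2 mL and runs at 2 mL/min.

The main change I would make is to end the stimulus with the antagonist APV. Your bath needs three minutes for 95% exchange, and tissue clears more slowly. Lingering NMDA probably keeps driving receptors whose magnesium block has been relieved, so some neurons may never repolarize. Dropping them could leave you comparing only the resistant cells from each housing group.

1. Use carbogenated ACSF with 1.3 mM Mg²⁺ and 1 mM sodium ascorbate, at 3 mL/min.
2. Prime a third line with 100 µM APV in that ACSF, matching its delay to the NMDA line.
3. After three minutes of NMDA, switch straight to APV for five minutes, then to ACSF.
4. In both groups, give time-matched controls the APV step alone.

Expect a few minutes of firing, a return to near resting potential, and currents roughly a third smaller at one hour. If LTD is missing, check whether APV is arriving early.

These settings come from mice, and each ingredient's separate benefit is unmeasured, so count repolarization failures in a rat pilot first.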